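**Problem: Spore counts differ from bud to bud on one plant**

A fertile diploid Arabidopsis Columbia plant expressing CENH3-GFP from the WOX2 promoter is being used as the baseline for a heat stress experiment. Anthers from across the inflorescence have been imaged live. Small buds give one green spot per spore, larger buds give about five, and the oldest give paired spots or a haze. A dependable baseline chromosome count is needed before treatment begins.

Restrict scoring to late uninucleate microspores, the enlarged, vacuolate cells whose single nucleus is still decondensed.

**Cause:** Pooling buds mixes signals that mean different things. The lone spot in small buds is typically autofluorescence, present with or without the transgene from meiosis until the mid-uninucleate stage. True labeling from WOX2 begins in late uninucleate cells. Once pollen mitosis starts, dots become doublets, and afterwards the vegetative signal spreads out while the generative nucleus condenses.

**Remedy:** Set aside the pooled counts. Work through buds in order of age from your plant and a nontransgenic one without changing the acquisition settings. Use the stage that has sharp nuclear dots in the former and no spot in the latter. Make this check yourself, because the approach has not performed equally well in all labs. Then recount from full nuclear z-stacks, aiming for at least 100 spores in each of three replicates.

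**Expected outcome:** Most spores should have five dots, and roughly one in seven will have fewer, probably through merging. That shortfall alone does not demonstrate chromosome loss.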